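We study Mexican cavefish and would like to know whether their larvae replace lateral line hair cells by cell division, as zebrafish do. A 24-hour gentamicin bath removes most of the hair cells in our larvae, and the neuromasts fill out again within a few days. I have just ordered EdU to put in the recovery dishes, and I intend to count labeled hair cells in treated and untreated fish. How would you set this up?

A hair cell carries EdU only if its precursor copied DNA while EdU was available. During a day-long bath, that copying may largely precede washout, so labeling only in recovery could make treated fish resemble controls and wrongly suggest replacement without division.

Give EdU throughout the gentamicin bath, starting from the zebrafish concentration of 500 µM, and give controls EdU alone. Chase in plain medium for 48 hours, then count labeled hair cells. This timing rests on limited zebrafish evidence, so pilot labeling during, after and across both periods in your cavefish.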